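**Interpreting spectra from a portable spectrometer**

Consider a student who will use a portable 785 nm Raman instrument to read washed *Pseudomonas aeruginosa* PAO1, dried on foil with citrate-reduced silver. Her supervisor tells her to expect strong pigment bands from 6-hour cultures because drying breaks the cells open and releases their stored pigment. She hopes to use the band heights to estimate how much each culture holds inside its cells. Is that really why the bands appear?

That explanation is possible, but it has not been shown. Drying does kill most of the cells, with or without silver, and cells dried with colloid have holes. However, the pigment, pyocyanin, could also be bound to the surface or secreted after washing. Band height should not be used to measure intracellular content.

The effect itself is present whichever spectrometer reads the deposit. Pyocyanin dominates at 6 hours and is insignificant at 3 and 24 hours, despite the blue-green colour of the 24-hour broth. Washing and inspecting the flask are therefore no basis for assigning bands.

The student should compare those three harvests on three separate days, adjusting each to OD 0.3 and washing three times in water. Beside them she should measure a pyocyanin standard, blank colloid and 60 µL of the last wash, filtered at 0.22 µm and dried with 80 µL of colloid. Pigment in the wash means washing more and retesting. If it appears only with cells, she should report it as cell-associated pyocyanin and keep one harvest time and density for all later comparisons.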